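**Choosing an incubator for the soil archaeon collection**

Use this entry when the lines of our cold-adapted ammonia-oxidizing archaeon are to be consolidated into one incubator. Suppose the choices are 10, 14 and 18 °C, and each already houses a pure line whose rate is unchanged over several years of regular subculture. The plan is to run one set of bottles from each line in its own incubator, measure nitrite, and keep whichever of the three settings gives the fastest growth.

One batch per temperature is enough for this choice. Such a comparison can mislead when a cold-adapted archaeon is newly moved to a warmer temperature, where rapid nitrite production can give way to slower rates with each transfer. Here each line already holds its rate through years of transfers at the temperature being tested, so the batch measures sustained growth.

1. Inoculate three bottles from each line into the usual medium with 1 mM ammonium, using the same dilution. Equal starting conditions make the rates comparable.
2. Incubate each set, dark and unshaken, in its parent line's incubator. These are the conditions you are choosing among.
3. Measure nitrite colorimetrically at regular intervals. Nitrite tracks biomass during balanced growth, even when turbidity is too low to read.
4. Fit the straight portion of the natural logarithm of nitrite against time for each bottle. Its slope estimates the specific growth rate.
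5. Average the three slopes at each temperature, and consolidate the collection in the incubator with the highest mean.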